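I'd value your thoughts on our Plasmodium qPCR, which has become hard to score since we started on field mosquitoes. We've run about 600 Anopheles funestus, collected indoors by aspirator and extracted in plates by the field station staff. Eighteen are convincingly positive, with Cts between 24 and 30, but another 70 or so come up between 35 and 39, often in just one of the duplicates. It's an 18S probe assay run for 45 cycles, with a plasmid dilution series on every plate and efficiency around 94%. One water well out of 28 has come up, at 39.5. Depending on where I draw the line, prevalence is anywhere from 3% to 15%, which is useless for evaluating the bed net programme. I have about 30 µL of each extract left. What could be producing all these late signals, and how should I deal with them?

My best bet is a mixture of real trace parasite DNA and carryover during plate extraction. Both give patchy duplicates near the detection limit.

1. Indoor mosquitoes often contain parasites from recent blood meals or early infections without being infective. If abdomens were included, check whether late signals track feeding status, and use only heads and thoraces in future.
2. Strong positives can contaminate nearby wells, which water added at the PCR stage won't reveal. Map late signals onto the extraction layouts first, since it costs nothing. If they cluster, review grinding and sealing, spin plates before opening, and scatter extraction blanks or males through each.
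3. Plasmid or amplicon may contribute, though one water in 28 is too little evidence to blame it for everything. Look for clustering near the standards, and load those last in a separate area. A vector backbone PCR can confirm plasmid.

Retest the 70, with some positives and negatives, in triplicate using 3 µL per well and an independent mitochondrial target such as cytochrome b. Count those positive in at least two wells as confirmed, remembering that extraction carryover would also confirm.

For the net evaluation, report 3% (18/600) as your main figure and confirmed weak positives separately. Fix the cutoff at your assay's 95% detection limit across all surveys. Whole mosquitoes give only an infection rate, so for sporozoite rates use CSP ELISA on new heads and thoraces.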